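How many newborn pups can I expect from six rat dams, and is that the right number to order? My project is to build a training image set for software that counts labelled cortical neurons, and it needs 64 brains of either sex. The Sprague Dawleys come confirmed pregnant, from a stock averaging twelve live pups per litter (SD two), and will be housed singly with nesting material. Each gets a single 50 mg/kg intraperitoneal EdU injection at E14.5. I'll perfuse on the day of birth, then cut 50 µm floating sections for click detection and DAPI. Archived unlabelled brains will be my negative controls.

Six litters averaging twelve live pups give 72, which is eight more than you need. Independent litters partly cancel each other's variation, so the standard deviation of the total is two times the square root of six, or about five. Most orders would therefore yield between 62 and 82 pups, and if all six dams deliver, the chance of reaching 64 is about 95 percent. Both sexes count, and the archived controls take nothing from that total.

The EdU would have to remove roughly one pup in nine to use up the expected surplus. That is only one or two per litter, so could the injection plausibly do it? EdU leaves the circulation quickly, but it stays in DNA and can harm cells during later divisions, and these fetuses have another week to grow. An average from untreated dams says nothing about that. Whether the damage is enough to reduce live births is beyond what argument can establish.

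The guidance here is empirical and rests on little evidence. In pregnant rats, one dose above roughly 25 mg/kg can mean fewer pups at birth, by an uncertain amount, whereas 10 to 25 mg/kg can give clear neuronal labelling with litters close to normal. Your present protocol might therefore leave you short of 64.

Reduce the injection to 25 mg/kg and order six dams, with about 72 pups as your working estimate. Have the first two arrive early enough for you to count their live pups against the usual twelve and stain a few sections before dosing the others. If the litters look small and the nuclei are bright, take the remaining doses down towards 10 mg/kg and top up any missing brains later.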